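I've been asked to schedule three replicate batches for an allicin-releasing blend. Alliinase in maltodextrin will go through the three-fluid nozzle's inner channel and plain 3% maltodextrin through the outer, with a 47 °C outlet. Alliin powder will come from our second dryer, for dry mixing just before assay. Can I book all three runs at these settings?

Denaturation is the obvious fear, but maltodextrin and so cool an outlet should preserve the enzyme.

What makes me pause is a catalyst sitting in the last part of a droplet to dry. Any small substrate sprayed around it may seep inward and be consumed ahead of time. That is probably why co-drying with alliinase inside loses over 20% of the allicin, and why alliin belongs inside when they share a nozzle.

But that requires both partners in one wet droplet. My outer feed is only carrier, and the alliin arrives later as a dry solid. The enzyme has nothing to act on until I dissolve the blend.

I'll book the three runs as written, prepare fresh feeds for each, and assay each blend an hour after adding water.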